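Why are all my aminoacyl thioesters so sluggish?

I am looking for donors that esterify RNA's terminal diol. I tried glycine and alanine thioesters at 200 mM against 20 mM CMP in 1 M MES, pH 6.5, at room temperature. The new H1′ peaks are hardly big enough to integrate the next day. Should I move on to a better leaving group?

Weak peaks like these arise when a 5′-phosphate monoester deactivates the diol, probably because its extra charge raises the pKa. RNA's singly charged diester imposes little such penalty, so CMP undersells your donors.

Keep your conditions and substitute plain cytidine, since nucleosides react about as well as diesters. Its primary alcohol will hardly interfere. After at least a day, add the 2′-, 3′- and bis-ester H1′ integrals and divide by the total for all cytidine species. Not every lab finds the same pattern, so repeat CMP in parallel and confirm hits on an RNA duplex.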